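## Smaller deletions can do more damage

When mapping ATG16L1 function, it is unsafe to assume that deleting one WD40 repeat is milder than deleting the whole domain. In reconstituted human knockout cells, single-repeat deletions essentially abolish canonical LC3 lipidation, while whole-domain deletion permits it. Deleting repeat 2 also prevents detectable FIP200 binding although the binding site remains, an observation resting on one co-immunoprecipitation.

A single stimulated endpoint is also unsafe. In these cells, whole-domain deletion delays induced autophagy by hours and lowers basal long-lived protein degradation to about the knockout level, yet Torin1 still stimulates degradation.

## What to do

Stably express each repeat mutant beside full-length and whole-domain-deleted ATG16L1, keeping parental and knockout controls. If the whole-domain deletion supports lipidation, a failing repeat mutant does not show that its repeat is required.

Blot LC3-II and p62 after EBSS starvation (0, 1, 3, 6, 9, 12 hours) or 1 μM Torin1 (0, 1, 3, 6, 12, 24 hours). Assess basal flux with 0.5 μM bafilomycin for 3 hours.

For basal turnover, deplete methionine for 30 minutes, then label for 18 hours with 50 μM azidohomoalanine in methionine-free medium containing 10% dialyzed FBS. Chase in 10× methionine for 2 hours, then another 12. Fix, permeabilize, click-label with 50 μM TAMRA alkyne for 2 hours, and compare untreated lines by flow cytometry. Run three independent experiments.

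To separate single-membrane from canonical lipidation, K490A is a workable alternative to deletion. It partially inhibits the former and spares Torin1-induced lipidation at 6 hours, though its kinetics and basal turnover are untested.

## Possible causes

WD40 repeats fold together into a closed propeller. An incomplete propeller may obstruct FIP200 binding, or the protein may simply misfold. The whole-domain delay may reflect weaker FIP200 and WIPI2 binding, or construct properties such as expression level. The controls and time courses expose the defects whichever explanation holds.

## Check and limits

Results differ between labs, so check your own mutants against full-length and knockout lines by blotting ATG16L1 and LC3-II after 0, 1 and 6 hours of starvation, with and without bafilomycin. Test basal turnover before calling any mutant fully functional.

These effects apply to tagged constructs in HeLa cells, with stable-line confirmation for repeat 2 alone among the repeats. For other cells, endogenous deletions, animals and other propeller proteins, assume neither outcome and include the same deletion controls.

By default, run repeat deletions beside full-length and whole-domain controls, and judge every construct by both a time course and basal turnover.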